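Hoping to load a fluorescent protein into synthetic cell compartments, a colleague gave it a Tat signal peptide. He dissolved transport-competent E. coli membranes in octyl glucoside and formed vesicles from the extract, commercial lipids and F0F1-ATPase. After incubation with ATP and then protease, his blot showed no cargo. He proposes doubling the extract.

A protected band arises when cargo is recruited to the membrane and carried inside. Recruitment appears to need MPIase, a glycolipid poorly recovered during reconstitution, so extra extract is an unreliable remedy.

He should mix his vesicles 4:1 by phospholipid with liposomes bearing 25% each of purified MPIase and dioleoylglycerol, leaving roughly 5% each. Three freeze-thaw-sonication rounds and 0.4 µm extrusion complete the fusion. Protected full-length cargo counts as loaded, since cleavage may not occur. This cargo is untested, so he should include a parallel fusion lacking MPIase.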